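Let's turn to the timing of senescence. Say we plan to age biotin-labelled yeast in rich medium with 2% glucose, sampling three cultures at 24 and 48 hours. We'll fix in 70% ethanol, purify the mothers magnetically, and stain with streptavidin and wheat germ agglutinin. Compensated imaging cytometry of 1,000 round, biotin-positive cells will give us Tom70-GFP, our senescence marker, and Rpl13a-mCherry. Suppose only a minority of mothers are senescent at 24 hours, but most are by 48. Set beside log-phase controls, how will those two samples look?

Biotin stays on the original cell wall, so streptavidin identifies our mothers, while wheat germ agglutinin stains the bud scars they accumulate. Tom70-GFP marks the mitochondrial outer membrane and becomes much brighter as mothers senesce. Rpl13a-mCherry reports ribosomal protein abundance, giving us a comparison for general growth. Ethanol can dim fluorescent proteins, but identically fixed controls share that loss, so we can still compare intensities.

We should see a compact, dim Tom70-GFP distribution in log-phase cells, which have few or no scars. At 24 hours, mothers will be larger and clearly more scarred, yet most will show only modestly raised GFP, with the senescent minority forming a bright tail. That tail will lift the mean more than the median.

By 48 hours, most of the distribution will have moved into the bright range, raising the median sharply and leaving a dimmer minority. Scar staining should increase further, though less than in proportion to time because senescent mothers divide slowly. We expect Rpl13a-mCherry to change much less, so the GFP-to-mCherry ratio should rise too.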